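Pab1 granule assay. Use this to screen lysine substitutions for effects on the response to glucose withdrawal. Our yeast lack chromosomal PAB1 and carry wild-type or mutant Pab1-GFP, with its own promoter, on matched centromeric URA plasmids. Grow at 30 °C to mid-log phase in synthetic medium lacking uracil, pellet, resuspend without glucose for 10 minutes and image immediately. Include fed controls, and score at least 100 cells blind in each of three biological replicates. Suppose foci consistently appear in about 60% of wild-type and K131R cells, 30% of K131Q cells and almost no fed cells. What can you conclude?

Glucose withdrawal inhibits yeast translation within a few minutes, so ten minutes is long enough for foci to appear, provided the glucose is really gone. Carrying roughly 10 µL of 2% glucose medium into 1 mL would leave about 0.02%, or 1 mM. Cells at mid-log density might consume roughly half of that in ten minutes, so carryover could soften or delay the stress. However, it is a hundredfold drop applied to every strain, and the rise from almost no foci to 60% shows that induction works. Random pipetting differences would not repeatedly single out K131Q.

Plasmid expression deserves consideration because condensation depends on concentration. Centromeric plasmids typically run at roughly one to a few copies per cell, which adds variation between cells. Here the backbone and promoter are matched, cells that lose the essential gene cannot keep growing, and the fed controls show no spontaneous aggregation. Halving the response would require a substantial expression difference specific to K131Q, which the plasmid arrangement gives no reason to expect. Comparing total GFP in the existing images would check this easily.

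Timing limits the interpretation somewhat. Granules may still be accumulating at ten minutes, and a minute or two of imaging adds modestly to the exposure. With equal handling this should not create a consistent twofold gap, but one time point cannot distinguish slower assembly from a lower plateau.

The supported conclusion is that K131Q roughly halves the fraction of cells forming visible Pab1 foci after ten minutes without glucose, while K131R has no detectable effect. Because arginine retains the positive charge and glutamine removes it, charge at position 131 probably favours assembly, and modification of this lysine is not required for the response. The pattern is consistent with acetylation inhibiting granule formation, although glutamine is only a mimic. A time course and direct measurement of K131 acetylation are the natural follow-ups.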